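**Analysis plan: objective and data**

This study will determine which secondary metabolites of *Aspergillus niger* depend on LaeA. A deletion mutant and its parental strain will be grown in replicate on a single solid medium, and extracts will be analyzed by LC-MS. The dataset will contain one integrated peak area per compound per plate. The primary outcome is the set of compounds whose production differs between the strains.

Differences in peak area arise only where the growth conditions leave production reliant on LaeA. We therefore specify Czapek yeast autolysate (CYA) agar. Yeast extract sucrose agar yields slightly more compounds, but it sustains asperrubrol, atromentin and JBIR86 in the mutant, concealing dependence that CYA exposes. For each compound, we will divide the mean mutant area by the mean parental area, listing peaks unique to the mutant separately. Ratios near one will indicate dispensability on CYA only. Compounds detected in neither strain will be classed as untested.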